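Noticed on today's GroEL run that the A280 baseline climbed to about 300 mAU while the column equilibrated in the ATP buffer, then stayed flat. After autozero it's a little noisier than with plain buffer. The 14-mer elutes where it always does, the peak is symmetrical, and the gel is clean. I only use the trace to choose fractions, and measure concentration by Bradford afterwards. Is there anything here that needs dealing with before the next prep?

No, nothing needs fixing. The raised baseline is the ATP itself, which absorbs most strongly at 259 nm but still has about 15% of that absorbance at 280 nm. An offset of a few hundred mAU is normal for 0.5 to 1 mM ATP in a 2 mm flow cell, and a rise followed by a plateau simply shows that the column has equilibrated.

The extra noise has the same cause. Autozero subtracts the offset, but less light is still reaching the detector, so the trace is slightly rougher. At 300 mAU you have plenty of detector range left, and with the usual elution volume, a symmetrical peak and a clean gel, you can keep choosing fractions exactly as you do now.

Bradford is a good choice here because ATP at these concentrations doesn't interfere appreciably. Just use the column buffer for your blank and standards. If anyone checks the stock on a NanoDrop, the ATP will inflate the reading against a plain buffer blank and give a high A260/A280 that looks like nucleic acid contamination, so it's worth writing the ATP concentration on the tubes.

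For the next prep, wait for the plateau before autozeroing, and use the same batch of buffer for equilibration and elution, since small differences in ATP show up as steps in the trace. If this is gel filtration, you may also see a peak or dip near the total column volume when the sample and running buffer contain different amounts of nucleotide, which you can ignore. Make a note of today's plateau too, as it gives you a free check that the next buffer has the right amount of ATP in it.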